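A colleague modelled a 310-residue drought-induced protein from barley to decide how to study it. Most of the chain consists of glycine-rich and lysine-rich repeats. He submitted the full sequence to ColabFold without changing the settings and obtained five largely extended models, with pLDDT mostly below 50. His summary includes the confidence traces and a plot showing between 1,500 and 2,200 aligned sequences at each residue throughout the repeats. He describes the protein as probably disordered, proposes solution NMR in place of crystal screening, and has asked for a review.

A hasty review would blame the search and send this work back merely because the protein is repetitive and the models are coils. That objection has force when ColabFold's MMseqs2 search leaves repeats almost uncovered. The coil may then reflect missing alignment information, agreement among the models offers no reassurance, and a Jackhmmer search is needed before ruling out a fold.

His plot shows at least 1,500 sequences at every repeat position. These counts belong to the repeats themselves, so they are not a large total contributed by some neighbouring globular domain. The default search has supplied a deep alignment, and I would expect little from replacing it. His reading is reasonable, and I recommend finishing the work in the usual way.

First, he should keep the present models and state the search settings, alignment depth and pLDDT together in the summary. The depth plot should remain beside the confidence traces.

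Second, he should compare the five models and their predicted aligned error plots for persistent contacts between distant segments. Any isolated helices can be noted as possible local tendencies, without implying a stable overall fold.

Third, he should run a sequence-based disorder predictor and note where it agrees. The wording "probably disordered" is appropriate, and any picture should explain that the path drawn for the chain is arbitrary.

Fourth, he should prepare nitrogen-15-labelled protein and record a proton-nitrogen correlation spectrum. Sharp peaks within a narrow range of amide proton shifts would support disorder. Backbone assignments and carbon chemical shifts from a doubly labelled sample could then locate partial structure. Circular dichroism can supplement this work, although it cannot stand alone because polyproline-II and polyglycine-II conformations can look disordered.

Finally, he should limit his conclusion to the conditions measured, since a protein in dilute buffer may behave differently when dried or bound to a membrane. I support proceeding with the NMR sample.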